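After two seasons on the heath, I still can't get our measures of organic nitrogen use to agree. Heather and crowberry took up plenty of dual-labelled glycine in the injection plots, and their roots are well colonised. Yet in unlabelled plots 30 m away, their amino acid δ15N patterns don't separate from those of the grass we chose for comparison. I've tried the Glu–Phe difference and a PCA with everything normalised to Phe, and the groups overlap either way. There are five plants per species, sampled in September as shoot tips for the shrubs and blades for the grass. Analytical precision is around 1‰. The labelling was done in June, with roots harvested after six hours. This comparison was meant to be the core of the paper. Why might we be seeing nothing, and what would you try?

Most likely both results are right, because they measure different things. The label shows that roots can take up glycine over six hours. Roots then rapidly metabolise it, and its nitrogen joins the same pool as ammonium, so amino acids made in shoots retain little record of the form absorbed. Phe δ15N also responds strongly to lignin and phenolic synthesis, and normalising to it spreads that variation through your whole PCA.

The next possibility is that there is little contrast to find, since heath grasses also take up glycine. If you have grass from the injection plots, compare its root 13C excess against 15N excess with the shrubs'. Similar slopes and enrichment would undermine it as a control. Comparing June roots with September shoots blurs things further through storage and remobilisation.

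You also have limited power. A precision of 1‰ per amino acid gives about 1.4‰ on Glu minus Phe if errors are independent, so five plants per species will reliably reveal only differences of about 3‰, even before biological variation.

I'd start with the existing data. Compare unnormalised Glu and Phe separately with the neighbouring grass. Both can be raised in plants that feed on fungi, and subtracting Phe cancels a shared shift, though this is unvalidated as a test for ericoid shrubs. Then centre each sample on the mean of its well-measured amino acids, keep the species separate, and plot differences with confidence intervals. Wide intervals mean the test was inconclusive, while narrow ones around zero in both comparisons mean the plants really are similar. Run bulk δ15N on the leftovers too, as ericoid shrubs are often lighter than neighbouring graminoids and normalising removes that offset, though it wouldn't prove organic uptake.

With another season, I'd label all three species with glycine, ammonium and nitrate, supplying the same mixture with one form labelled at a time. Use six to eight plots per treatment, harvest roots and shoots at about two and 24 hours, and measure soil pools to correct for dilution. Collect unlabelled roots the same day for a fair test of the amino acid patterns.

Otherwise, if the groups still overlap, build the paper around the finding that demonstrable glycine uptake left no detectable shoot signature, stating the effect size you could have detected.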